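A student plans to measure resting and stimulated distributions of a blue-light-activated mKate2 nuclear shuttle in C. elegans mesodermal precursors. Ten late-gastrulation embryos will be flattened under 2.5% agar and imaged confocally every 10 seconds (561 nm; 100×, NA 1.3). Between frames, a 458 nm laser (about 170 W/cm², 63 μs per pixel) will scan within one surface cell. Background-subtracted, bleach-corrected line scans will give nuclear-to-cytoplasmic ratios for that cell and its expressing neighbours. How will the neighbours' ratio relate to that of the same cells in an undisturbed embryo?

The main question is whether blue light aimed at one cell activates the shuttle next door. Taking your figures at face value, 170 W/cm² for 63 μs gives roughly 10 mJ/cm² per dwell. For a typical LOV domain, that is around the dose needed to convert a substantial fraction of molecules, and overlapping pixels and repeated scans will bring the target towards saturation. It isn't thousands of times more than needed, which matters because a trace of stray light would then be enough.

A surface cell in a small, transparent embryo offers little tissue to scatter the beam before it reaches focus. If a lateral neighbour received roughly a percent of the target dose, it would have only slight activation, even allowing for accumulation between scans. The high-aperture beam does spread above and below focus, so a cell directly beneath the target could receive an appreciable dose. Cells alongside it mostly catch the dilute edge of that cone. The protein itself cannot cross cell membranes, except between sisters that have yet to finish dividing.

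The other possibility is that observation shifts the baseline. However, the flavin absorbs essentially nothing at 561 nm, so imaging won't activate the switch. Gentle flattening under agar is compatible with normal development and is unlikely to alter transport appreciably over a short recording.

I would expect the lateral neighbours' ratio to stay close to that of the same cells in an undisturbed embryo, making them a reasonable resting reference while the target's ratio rises. Have the student keep the scan region inside the cell boundary and choose interphase neighbours beside the target in the same plane. A few frames before the first blue scan will give each neighbour its own baseline for confirming this.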